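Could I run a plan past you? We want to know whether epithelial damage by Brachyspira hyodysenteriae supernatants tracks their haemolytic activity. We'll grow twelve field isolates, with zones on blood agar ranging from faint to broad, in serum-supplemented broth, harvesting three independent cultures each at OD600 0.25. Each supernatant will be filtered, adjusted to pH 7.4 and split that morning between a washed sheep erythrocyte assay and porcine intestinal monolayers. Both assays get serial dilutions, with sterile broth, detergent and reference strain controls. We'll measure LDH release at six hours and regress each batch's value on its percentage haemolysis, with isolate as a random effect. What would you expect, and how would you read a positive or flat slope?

I would expect a positive slope with considerable scatter, since a haemolysin that permeabilises sheep erythrocytes could plausibly injure porcine epithelium too. Your effective sample for comparing isolates is nearer twelve than thirty-six, so a modest relationship could be missed.

The serum brings its own LDH and may bind haemolysin, but it is common to all cultures, and your sterile broth dilutions reveal the background. Fermentation acids cannot act through acidity once neutralised, although butyrate and shed lipooligosaccharide could still affect the cells. Splitting each filtrate that morning limits differences in toxin decay, and the dilution series lets you compare batches below saturation.

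The remaining risk is that the supernatant also enters the LDH reaction. B. hyodysenteriae has an active NADH oxidase, and LDH assays depend on NADH. Any oxidase escaping from lysed bacteria would pass the filter and could suppress colour development, while proteases could degrade released LDH over six hours. Either effect could vary by isolate, and neither sterile broth nor detergent alone would expose it. I am unsure how large it would be at your harvest density, but it could distort the slope.

Run the plan with cell-free wells added, incubating a known amount of epithelial lysate with each supernatant for six hours and comparing LDH recovery with that in sterile broth. If recovery differs by more than about 20%, measure the LDH remaining in washed monolayers instead. With recovery intact, a positive slope means damage tracks haemolysis, though a co-produced factor could be responsible. A flat slope with a narrow interval and clear damage suggests the two activities are separable, whereas one with no damage says only that these supernatants did not lyse the cells within six hours.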